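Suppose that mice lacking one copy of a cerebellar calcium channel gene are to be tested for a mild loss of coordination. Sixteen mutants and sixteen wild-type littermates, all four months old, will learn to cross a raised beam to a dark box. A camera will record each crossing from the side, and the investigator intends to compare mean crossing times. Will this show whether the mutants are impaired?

It may not. In at least one mildly impaired line, mice that cannot walk a beam often crawl along it at about walking speed, so their times look normal. The way each mouse crosses must also be scored.

After two days of training, film three trials each on 12, 10, 8 and 6 mm beams. With genotypes concealed and definitions already fixed, label every trial a walk, a crawl (for example, belly dragging or side clasping) or a failure (a fall, jump or rescue). Record times and hindlimb slips too. At each diameter, you can compare the proportions of mice walking at least two trials by Fisher's exact test, using a threshold of 0.0125.

Findings vary among laboratories, and some crawling lines are also slower or slip more. Check yours by comparing times on the same beam between genotypes and between crawls and walks. Crawling probably reflects poor coordination, but examine weight, strength and gait before saying so. If the mutants crawl or fail more often despite normal times, make walking success a main outcome.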